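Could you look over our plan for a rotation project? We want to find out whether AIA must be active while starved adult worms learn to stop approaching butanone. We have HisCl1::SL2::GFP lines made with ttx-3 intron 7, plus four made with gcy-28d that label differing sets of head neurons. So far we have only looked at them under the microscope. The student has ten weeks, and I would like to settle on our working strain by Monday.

Most people would pick whichever line comes closest to labeling AIA alone. That risks ten weeks spent on a false negative, since learning can survive restricted silencing, probably through compensation by other cells. I would proceed as follows.

1. Tally expression by neuron, and retain gcy-28d lines that reliably label AIA along with other cells. Use ttx-3 as a comparison.

2. Give food-deprived worms 90 minutes in buffer, 1 mM butanone, 10 mM histamine, or both. After three washes, measure chemotaxis without histamine. Choose a line whose learning fails only with the drug and whose untrained attraction is unaffected.

3. Reserve most of the rotation for sparing AIA in that line. Coinject equal concentrations of sense and antisense HisCl1 constructs under the long ins-1 promoter, and ask whether learning on histamine comes back. Repeat with unc-4 to test AVF.

4. Verify each promoter's reach by knocking down GFP, watching ASI especially.

Recovery upon sparing AIA places it in the responsible circuit even if the ttx-3 animals learn perfectly. It won't identify AIA's partners or rule out weaker silencing by ttx-3.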